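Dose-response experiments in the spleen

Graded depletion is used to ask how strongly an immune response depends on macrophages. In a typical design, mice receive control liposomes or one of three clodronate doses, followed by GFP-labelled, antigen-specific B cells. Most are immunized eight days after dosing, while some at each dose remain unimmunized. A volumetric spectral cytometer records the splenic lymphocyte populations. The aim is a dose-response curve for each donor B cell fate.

Draw the curve for total splenic B cells first, and present it as a finding in itself. Clodronate may severely reduce this population despite an eight-day interval. Donor counts can then slope downward for every fate, imitating a dose-dependent failure of priming. A dose that halves the pool would halve any subset that merely follows it.

Where the total declines, build each response curve from the following quantity, calculated within each spleen:

Response (%) = 100 × donor events of that fate ÷ total B cell events.

The denominator must include CD19-low, CD138-positive plasmablasts, and should be restricted to host cells when donors are abundant. A flat curve offers no evidence of a specific macrophage requirement. A falling curve, together with a falling share of donor cells, suggests a selective one.

The calculation assumes that unimmunized donor frequencies stay level across doses. If unimmunized donor counts stay level instead, plot counts. Support for this approach is narrow and laboratories report differing effects, so verify both the shrinkage and this assumption at every dose.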